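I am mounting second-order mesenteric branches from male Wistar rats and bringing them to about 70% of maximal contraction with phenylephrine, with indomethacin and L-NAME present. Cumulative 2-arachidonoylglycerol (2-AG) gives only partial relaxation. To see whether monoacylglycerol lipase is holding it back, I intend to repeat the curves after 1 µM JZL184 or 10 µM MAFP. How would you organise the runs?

Cut JZL184 to 300 nM and MAFP to 30 nM, and pretreat for 40 minutes. They inactivate the enzyme progressively, so this is enough to potentiate 2-AG. Your doses are roughly 3 and 300 times higher and may relax the branches directly, faking potentiation or erasing the contraction you need. Topping up phenylephrine will not cure that. Evidence for the precise cutoff is slim, so devote your first run to inhibitor versus vehicle in contracted segments, timed like a complete curve but omitting 2-AG. Go lower if the inhibitor costs you tone.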